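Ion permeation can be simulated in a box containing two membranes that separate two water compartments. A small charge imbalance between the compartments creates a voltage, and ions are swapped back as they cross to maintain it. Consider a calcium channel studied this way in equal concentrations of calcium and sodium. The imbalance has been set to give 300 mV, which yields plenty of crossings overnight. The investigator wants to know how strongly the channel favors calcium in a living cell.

Reduce the imbalance until the voltage across each membrane, obtained from the electrostatic potential profile, is about 100 mV or less. Recover the lost events with longer runs and replicates, then divide calcium crossings by sodium crossings. The overnight counts cannot substitute, because selectivity that relies on calcium blocking sodium can vanish in simulations by about 200 mV, whichever way the voltage is generated. The ratio may then be more than tenfold too low. Compare ratios only at matched voltage. The threshold is known for few models, so check yours by comparing sodium conductance with and without calcium at each voltage.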